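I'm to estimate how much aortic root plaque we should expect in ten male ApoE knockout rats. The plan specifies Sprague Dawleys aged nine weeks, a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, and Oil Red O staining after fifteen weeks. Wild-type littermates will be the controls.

The design assumes that pushing more into a blocked pathway simply gives more chronic disease. But whatever can't be cleared may reach acutely harmful levels first.

With lipid pouring in and no ApoE to help remove it, my yield could be no week-fifteen knockout roots at all. This formula can be fatal to every knockout within two weeks, with little warning, while wild-types remain well for months. The deaths look like pulmonary edema, probably from overload. Since labs disagree, I need to test our own rats.

Chow should give mild root lesions by six months old, so I'll propose that first. If we need more, I'll pilot a milder diet in three knockouts for at least four weeks, tracking lipids and checking breathing twice daily. I'll euthanize any that breathe with effort, and abandon the diet if necropsy shows edema or emboli.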